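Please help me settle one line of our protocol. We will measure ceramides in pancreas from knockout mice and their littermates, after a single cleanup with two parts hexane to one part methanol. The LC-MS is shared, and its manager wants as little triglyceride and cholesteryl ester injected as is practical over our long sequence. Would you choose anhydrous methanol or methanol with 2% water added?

Choose the 2% water. Anhydrous methanol gives the larger ceramide signal, and most of the neutral fat enters the hexane even then. However, spiked triglyceride and cholesteryl ester standards carry over noticeably into it, and 2% water curbs that. The price is about a quarter of your ceramide signal.

Don't add more water for good measure. At 5%, more than half the ceramide signal is gone, even though hexosylceramides and the major phospholipids remain mostly in the methanol.

Spike the tissue with deuterated ceramide before extracting. Take dried extract equivalent to about 3 mg, and add 1 mL of the aqueous methanol and 2 mL of hexane. Give it three 30-second vortexes and five minutes at 5,000 rpm, then collect the lower phase.

Before relying on the standard for correction, partition aliquots of one extract at 0% and 2%, measure both layers, and confirm that the ceramide-to-standard ratio is unchanged. If the knockouts are fatty and leave too much triglyceride, try larger volumes or repeated partitions first. Write 2% (v/v) into the protocol for both genotypes.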